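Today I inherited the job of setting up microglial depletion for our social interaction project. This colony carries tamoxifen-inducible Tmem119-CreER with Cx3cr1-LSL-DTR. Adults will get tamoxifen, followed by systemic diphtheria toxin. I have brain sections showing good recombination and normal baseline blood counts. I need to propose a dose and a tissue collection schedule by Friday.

I should sample lung early and include low doses. Adult lung interstitial macrophages still express both drivers, so adult induction may sensitize them too, which blood counts would miss. With constitutive Cre, roughly a tenth of a microglia-reducing dose removes them, and they return within a week. I must measure that gap for our line. I'll pick further organs from body-wide expression data, try 0, 50, about 150 and 500 ng per mouse with receptor-negative controls, and count interstitial macrophages alongside microglia on days 1, 3 and 7 and during testing.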